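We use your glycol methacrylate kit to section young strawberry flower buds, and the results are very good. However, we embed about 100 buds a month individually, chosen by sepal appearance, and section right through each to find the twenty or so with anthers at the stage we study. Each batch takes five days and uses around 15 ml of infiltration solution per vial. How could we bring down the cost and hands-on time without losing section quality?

Stage the buds before embedding, since most of your effort goes on rejects. The sepals probably change too slowly to be a good guide, looking much the same while the anthers pass through several stages. Measure about 30 fresh buds, squash an anther or two from each in acetocarmine, and find the diameter range containing your stage. Then collect only that range, keeping cultivar and inflorescence position consistent, because primary buds run larger. Recheck the range if growing conditions change.

If size proves too loose a guide, squash one anther from each candidate, fix the remainder immediately, and embed only the best 30 or so. Always sample the same whorl.

Small buds need only 1 to 2 ml of infiltration solution per change in microtubes on a rotator. Keep your current timings and try a few first. At the microtome, check a toluidine blue section as soon as you reach the locules, and abandon blocks at the wrong stage.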